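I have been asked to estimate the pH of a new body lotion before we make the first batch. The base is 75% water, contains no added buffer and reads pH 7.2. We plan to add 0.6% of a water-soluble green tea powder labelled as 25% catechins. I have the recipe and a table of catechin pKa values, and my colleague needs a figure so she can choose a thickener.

An extract's pH depends on everything in the powder, and my label describes only a quarter of it. The rest may include acid added to stabilise the catechins. Their pKa values, near 8, suggest pH 6 to 7, which could be two or more units too high. My dose divided by the water fraction gives 8 g/L, so I will provisionally say a little above pH 4. That estimate has thin support, and brands differ. Before she chooses, I will dissolve our powder at 8 g/L in our production water and measure it.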